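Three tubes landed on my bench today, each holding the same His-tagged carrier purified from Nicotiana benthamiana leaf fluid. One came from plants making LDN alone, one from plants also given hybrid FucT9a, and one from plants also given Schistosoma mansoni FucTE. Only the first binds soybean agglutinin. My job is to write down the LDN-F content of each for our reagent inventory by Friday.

I cannot give the two negative tubes the same label yet, since their GalNAc could be either masked or missing. I expect mostly LDN-F from FucTE, as from FucTD, without fucosylated terminal GlcNAc. From FucT9a I expect a good deal of that side product and limited LDN-F. Those expectations come from a single carrier and host, so I need direct measurements.

I will run an anti-LDN-F blot on all three, then prepare anthranilic acid-labeled glycans after PNGase A release. I need negative-mode spectra with and without a joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest, which should strip every antenna in the LDN-only tube.

For assignments, m/z is roughly 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, my crucial surviving pair is 1860 for single LDN-F and 1657 for fucosylated GlcNAc. I will count 1714 as LDN-F lacking core fucose only if it resists digestion.

Each product gets its own approximate inventory entry, calculated as its intensity over all glycan intensity in the digest and checked against the blot ranking. If Friday comes without spectra, I will give descriptions and no ratios.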